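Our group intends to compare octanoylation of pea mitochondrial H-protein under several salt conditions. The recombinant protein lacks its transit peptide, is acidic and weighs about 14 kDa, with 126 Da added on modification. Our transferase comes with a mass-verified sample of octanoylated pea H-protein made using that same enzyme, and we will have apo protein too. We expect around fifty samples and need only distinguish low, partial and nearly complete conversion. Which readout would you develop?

People will ask whether the enzyme accepts a plant substrate, but the verified product already shows that it does.

I would pay attention to the combination of low molecular weight and acidity. An SDS gel reports mass only insofar as the detergent coats different proteins alike, and proteins of this sort often get a sparse coat. Predictions about what such a gel can resolve are then untrustworthy. If you exclude it because your H-protein grows by less than 1%, you may commit fifty samples to a slower method unnecessarily.

Its bacterial relative gives good reason to look. When His-tagged E. coli GcvH is octanoylated, it drops to a distinct lower band on standard 12% SDS-PAGE, with better separation than a 12% native gel gives. That effect has no proven cause, and whether the pea protein shares it is only a suspicion.

Spend an afternoon finding out. Run the apo protein, the verified product and a blend of the two on 12% SDS and native gels, trying light loads and longer runs. Choose whichever splits the blend more cleanly, and turn to reversed-phase HPLC if neither does. Should SDS-PAGE succeed, quench all your reactions directly in SDS loading buffer to 1× and freeze them at −20 °C. Put both standards on every gel, and identify product by its match to the modified standard, even if that is the band that looks lighter.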